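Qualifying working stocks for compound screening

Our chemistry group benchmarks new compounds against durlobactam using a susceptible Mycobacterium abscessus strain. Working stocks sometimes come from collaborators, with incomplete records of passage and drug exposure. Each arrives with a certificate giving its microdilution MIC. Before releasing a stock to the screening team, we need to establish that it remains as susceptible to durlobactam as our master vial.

1. Retest by agar dilution even if the certificate matches, because PonA1 loss can raise the agar MIC over sixteenfold while broth shifts twofold at most.
2. Spot stock and master together on 7H10 containing zero and 1 to 128 mg/L durlobactam in doublings, so that they share conditions.
3. Read at five days and divide the stock's MIC by the master's. Reject a stock that repeatedly gives four or more, since this exceeds ordinary variation.
4. Record both formats to check local behaviour, because the evidence covers only one strain background.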